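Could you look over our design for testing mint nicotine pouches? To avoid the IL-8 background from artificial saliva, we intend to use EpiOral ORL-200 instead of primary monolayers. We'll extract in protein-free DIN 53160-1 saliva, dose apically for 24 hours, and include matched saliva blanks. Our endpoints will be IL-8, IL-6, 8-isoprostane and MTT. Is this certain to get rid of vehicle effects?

You can expect it to avoid the large IL-8 background, but it doesn't guarantee four flat blanks. Primary oral epithelial monolayers in EpiLife release more IL-8 as protein-free saliva goes from 5 to 20%, up to some 15-fold, despite normal viability. EpiOral shows no consistent rise over buffer, even at full strength.

Tissues can still react in other ways. Both protein-free and complete saliva depress IL-6 in full-thickness ORL-300-FT, and neat complete saliva increases 8-isoprostane by at least half in both thicknesses. Your pairing has fewer vehicle effects, so keep it.

Before using any pouches, apply blank saliva apically at 20, 50 and 100% for 24 hours, alongside buffer and air-exposed tissues. Read all four endpoints, since MTT cannot vouch for the other three. Add a known IL-8 inducer in buffer and in saliva, and accept an unchanged blank only if the inducer works in both.

Use those results to confirm the pairing and set the percentage. Then run every pouch dose at that saliva level, judge it against the matched blank, and publish the blank's response beside it.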